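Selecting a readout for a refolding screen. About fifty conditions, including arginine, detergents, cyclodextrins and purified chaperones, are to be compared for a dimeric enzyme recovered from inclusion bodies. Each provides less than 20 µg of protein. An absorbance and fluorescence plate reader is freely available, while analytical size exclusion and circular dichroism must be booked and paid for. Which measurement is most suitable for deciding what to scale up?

Use recovered enzyme activity in the plate reader. It reports correct folding and, usually, dimerisation, and typically needs well under a microgram. Tryptophan fluorescence and circular dichroism would be confounded by the chaperones and some additives, while solubility alone can reward misfolded protein.

1. Refold at one protein concentration, around 20 to 50 µg/mL in 200 µL, in low-binding plates.
2. Read turbidity at 340 to 400 nm to flag aggregation, then spin.
3. At about four hours and again overnight, dilute supernatant at least 20-fold into assay buffer and measure initial rates in duplicate or triplicate.
4. Include a blank for every condition, since chaperone preparations can carry enzyme activity. If you have any active enzyme, spike it into each buffer to detect inhibition or activation, especially by detergents.
5. Rank by total activity per microgram of starting protein, then repeat the best five at the concentration you intend to use for production.

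An ATP-independent chaperone may delay dimerisation of folded subunits, so read those wells for 30 to 60 minutes before rejecting them. If a trace speeds up, use its steepest linear segment.

Pay for size exclusion only on the best two or three, after removing the additives, to confirm that they remain active dimers. Where results are close, choose the cheaper condition that is easier to clean up.

If the reaction has no optical signal, try a coupled or endpoint assay. Failing that, shortlist by soluble yield on SDS-PAGE and rely more on size exclusion.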